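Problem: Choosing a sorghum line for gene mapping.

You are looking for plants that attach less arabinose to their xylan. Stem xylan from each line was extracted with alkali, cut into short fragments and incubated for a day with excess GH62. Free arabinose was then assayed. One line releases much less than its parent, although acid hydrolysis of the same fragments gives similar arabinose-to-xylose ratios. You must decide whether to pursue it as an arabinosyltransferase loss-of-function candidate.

The unchanged ratio after acid hydrolysis is the clue, because it shows that the arabinose is still there. GH62 release depends on spacing as well as amount. An arabinose can survive prolonged, heavy dosing if an adjoining xylose holds another arabinose or glucuronic acid, yet remain removable by GH51. This line may simply cluster its branches.

Before committing to mapping, digest fragments from both plants with GH62 and GH51 separately, including an isolated-arabinose activity control. Measure free arabinose and compare electrophoretic profiles with untreated material. If GH51 closes the gap and moves bands that GH62 leaves, investigate altered spacing instead of reduced attachment. If bands withstand both, test for xylose caps with a suitable GH3 xylosidase, which crowding might also block. Match debranched products to linear standards, and verify placement by tandem mass spectrometry or NMR.

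This neighbour effect has been examined for few enzymes, with inconsistent findings across labs. Confirm it using defined clustered and isolated substrates before reclassifying the line.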